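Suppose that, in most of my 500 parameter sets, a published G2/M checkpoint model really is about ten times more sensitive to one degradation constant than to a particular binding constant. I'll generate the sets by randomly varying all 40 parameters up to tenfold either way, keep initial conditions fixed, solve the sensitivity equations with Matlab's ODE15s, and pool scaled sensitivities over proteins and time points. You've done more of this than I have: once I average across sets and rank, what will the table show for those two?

Each computational step could do something besides its intended job, beginning with the solver. ODE15s adds integration error, but it is designed for stiff systems like this, and solving the sensitivity equations directly avoids the subtraction noise of finite differences. Reversing this pair would take a roughly tenfold distortion favouring one parameter. The default relative tolerance is 0.1% per step, so even accumulated error should fall far short, provided the absolute tolerance suits the smallest relevant concentrations.

Scaling removes units, but it also divides by concentration, which can magnify noise when a protein is nearly absent. Fixed initial conditions may contribute zeros and early transients, and pooling carries these into the final coefficient. However, a scarce protein's absolute sensitivity generally shrinks along with its concentration, so the ratio usually stays moderate. Omitting points at zero or below the solver's resolution deals with the exceptions.

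Random variation and averaging introduce another possibility, because an ordering that holds in most sets need not hold in the mean. A few sets near a switching threshold could have very large sensitivities. If typical coefficients are 10 and 1, erasing the gap across 500 sets requires about 4,500 units of excess binding sensitivity, such as five sets at roughly 900 times its usual value with no accompanying rise for degradation. That is possible but unlikely, since proximity to a threshold tends to amplify sensitivity to every parameter that moves it, including the already influential degradation constant.

The table should therefore show the degradation constant clearly above the binding constant, with a mean coefficient several times larger and plausibly near tenfold. The spread across sets may be wide, and the number of ranks separating the two will depend on the other 38 parameters, but their order should reflect the model's real behaviour.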